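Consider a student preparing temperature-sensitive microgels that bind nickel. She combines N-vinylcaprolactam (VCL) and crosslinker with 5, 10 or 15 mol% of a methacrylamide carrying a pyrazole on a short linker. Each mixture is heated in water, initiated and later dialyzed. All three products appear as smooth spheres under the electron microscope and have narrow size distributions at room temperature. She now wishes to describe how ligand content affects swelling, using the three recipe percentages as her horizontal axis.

Measure what each product contains before predicting or plotting its swelling. Because methacrylamides react faster than VCL, it is tempting to picture a ligand core that later gains a VCL shell. With hydrophobic groups near the backbone, however, that shell may never form. Expect roughly double the intended ligand content at lower feeds, and possibly almost pure comonomer near 15 mol%. Such particles look perfectly regular but have no thermal response. Excessive hydrophobicity of the growing chains is the suggested cause, although it is unproven.

1. Dry a dialyzed sample and record its mass, m, in grams. Add deuterated chloroform and a known amount of benzyl benzoate, then acquire a quantitative proton NMR spectrum.
2. Integrate a pyrazole signal above 6 ppm, where poly(VCL) does not interfere, avoiding the standard's peaks.
3. Find the comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard), where I denotes an integral and H its number of protons.
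4. Neglecting crosslinker, obtain VCL moles from v = (m − nM)/139.2, where M is the comonomer's molar mass. The fraction n/(n + v) belongs on the horizontal axis.
5. Compare hydrodynamic sizes at 20 and 50 °C. Constant size with missing poly(VCL) signals indicates exclusion. Increasing size and polydispersity suggest aggregation, which can conceal collapse.
6. Confirm any collapse by turbidity and by fading poly(VCL) signals in heavy water, and check that cooling reverses it.

The preferred remedy is a long-spacer pyrazole methacrylate, which should follow the feed between 5 and 15 mol%. If the short linker is essential, reduce the loading or add the comonomer about three minutes after initiating VCL and crosslinker. Some enrichment will remain, so tune the delay against measured composition. Repeat the microscopy, since delayed addition can alter shape.

This guidance rests on few monomers, and it does not separate the effect of the spacer from that of the polymerizable group. Other comonomers need their own composition checks, and 15 mol% is not a universal threshold.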